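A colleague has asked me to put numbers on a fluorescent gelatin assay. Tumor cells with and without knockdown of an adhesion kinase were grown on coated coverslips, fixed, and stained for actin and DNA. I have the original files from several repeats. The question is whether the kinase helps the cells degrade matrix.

My instinct is to total the black pixels, but changing adhesion can make cells wrench gelatin loose, even where controls never do. Including that loss could bury a real drop in digestion.

So I start with a blind look at unprocessed gelatin and actin from all conditions. Wherever an abrupt gap meets bright, rumpled coating, I outline both and tally them separately. Background, thresholded area and nuclear counts all come from what remains, and I record how many cells I lose.

This distinction is only visual. I can test it with GM6001, which should curb digestion but spare tearing.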